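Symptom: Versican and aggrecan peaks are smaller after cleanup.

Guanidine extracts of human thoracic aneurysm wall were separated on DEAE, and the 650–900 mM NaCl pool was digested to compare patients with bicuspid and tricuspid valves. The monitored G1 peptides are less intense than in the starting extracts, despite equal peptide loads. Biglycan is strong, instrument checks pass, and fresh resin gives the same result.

Likely cause: The column is probably working. Aneurysm tissue can be rich in cleaved G1 fragments, which lack glycosaminoglycans and elute ahead of this pool. Their loss outweighs a proteoglycan enrichment of only about threefold, so replacing the resin will not help.

Remedy: Return to the starting extract to quantify total extractable G1. Keep the pool for chain-bearing species, and evaluate G3 peptides there together with G1. Give each domain its own result, because G3 tends to go up as G1 goes down and the combined value may barely move. Do not equate G3 with intact protein, as C-terminal fragments also contribute.

Confirmation: Immunoblot the extract, flow-through, early pool (about 250–600 mM) and late pool. Versikine concentrated in the extract and early pool, with large versican, decorin and biglycan in the late pool, indicates fragment separation. If those chain-bearing species also appear mainly early, investigate the chromatography.

Limits: Evidence for this behaviour is sparse and supplies no correction factor. Measure the pool-to-extract ratio for each peptide, and recheck it for healthy aorta or a different buffer.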